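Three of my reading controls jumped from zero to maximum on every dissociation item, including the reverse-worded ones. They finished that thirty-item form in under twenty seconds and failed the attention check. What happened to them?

Almost certainly they just clicked down one side of the form to get finished. Thirty items in under twenty seconds is too fast to read, and someone who really felt dissociated would answer the reverse-worded items in the opposite direction. With the failed attention check as well, those scores tell you nothing about their state.

- Look at their raw responses to confirm that they chose the same option throughout. Check the baseline too, since identical raw answers and a very short time there would make the zeros equally unusable.
- Treat those questionnaires as invalid, and check their main task data for the same lack of effort.
- Apply your preregistered exclusion rule, or, if you have none, set one based on speed and the attention check and apply it to every group. Say that it was decided afterward, and report the results with and without them, because three maximum scores among the controls could hide a real group difference.

For the next run, show a few items per screen, flag anyone averaging under about two seconds per item, and tell people that finishing quickly won't shorten the session. If the reading task is long and dull, a couple of comprehension questions will help keep controls engaged.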